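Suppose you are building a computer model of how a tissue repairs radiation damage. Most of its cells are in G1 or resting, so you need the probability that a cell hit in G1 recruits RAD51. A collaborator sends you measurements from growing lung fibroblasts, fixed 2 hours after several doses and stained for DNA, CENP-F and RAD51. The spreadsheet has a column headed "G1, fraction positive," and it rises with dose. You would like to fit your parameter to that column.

Numbers like these come from irradiating a mixture of phases, waiting, and then labeling each cell by where it ended up. During the wait, some cells hit in G2 or mitosis can divide. The checkpoint is no guarantee, even at 10 Gy. Each division puts two damaged daughters in your G1 column, and EdU added just before exposure cannot flag them, because their mother had finished replicating. Fit that column, and you may give an entire tissue a response that its cells never make.

So ask for cultures in which nothing can divide into G1. You need four sets: sham and irradiated, each with nocodazole or vehicle. The drug goes in an hour before irradiation and stays, through every medium change, until fixation at two hours. That unbroken coverage is the heart of the experiment. Try 50 ng/mL, adjusting to the lowest concentration at which shams build up mitoses with no anaphases or telophases.

Next, clean up the gate. Early S cells have little CENP-F, so supply EdU throughout and drop labeled nuclei. Drop mitotic and 4N cells as well, since a cell that slips out of arrest can look like G1. Score roughly 200 G1 nuclei per set, and do the experiment three times. Take the positive fraction, and where foci crowd together, multiply total focus area by mean focus intensity for each nucleus. Then subtract each sham from its irradiated partner.

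Make sure irradiated S/G2 cells still form foci in the drug, and look for RPA in G1, because RAD51 needs resected DNA.

Now fit the blocked values. Whatever disappeared was probably carried through division, and that could be everything. Whatever remains supports recruitment, without proving finished recombination. The evidence here is thin across cell types and times, so check your own system. For long recoveries, track live cells instead, because prolonged arrest itself damages DNA.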